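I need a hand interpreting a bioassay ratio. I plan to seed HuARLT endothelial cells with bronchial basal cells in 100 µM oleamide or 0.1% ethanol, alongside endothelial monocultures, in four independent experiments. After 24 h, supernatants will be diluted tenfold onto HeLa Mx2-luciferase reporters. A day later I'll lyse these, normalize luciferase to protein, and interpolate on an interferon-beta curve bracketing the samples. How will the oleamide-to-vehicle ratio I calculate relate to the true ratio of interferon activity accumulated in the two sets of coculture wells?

Let's follow what reaches the reporters. A tenfold dilution gives them a tenth of the interferon, at most 10 µM oleamide and about 0.01% ethanol. The dilution factor is the same in both arms, so it cancels, and that much ethanol is negligible.

Oleamide is present in only one arm, so we should ask whether it could suppress the reporter and imitate reduced release. To fake a twofold drop, it would have to make the cells respond as though half the interferon were missing. Its familiar action is blocking gap junctions at roughly tens of micromolar. We are at or below the bottom of that range, and binding to serum albumin, adsorption and hydrolysis will lower the free concentration further. More importantly, HeLa cells are poorly coupled anyway, and each responds to interferon through its own receptors and JAK-STAT pathway. We have little reason to expect substantial inhibition, and protein normalization will absorb modest differences in cell growth.

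We should also consider saturation, because the Mx2 response flattens at high doses and a fivefold interferon difference might give only a twofold difference in light. Here, though, we convert each reading through a curve that brackets the samples before dividing, which corrects that curvature as long as they lie on its rising part. Interferon lost during the day on the reporters is lost similarly from the standards, so it is built into the calibration.

We should therefore expect your calculated ratio to approximate the true ratio of accumulated interferon activity, within ordinary assay error and with no correction factor. A ratio of 0.3 means the oleamide wells held about 30% as much activity at 24 h, in interferon-beta equivalents. A midrange standard spiked with 10 µM oleamide would document the lack of interference if you want it shown directly.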